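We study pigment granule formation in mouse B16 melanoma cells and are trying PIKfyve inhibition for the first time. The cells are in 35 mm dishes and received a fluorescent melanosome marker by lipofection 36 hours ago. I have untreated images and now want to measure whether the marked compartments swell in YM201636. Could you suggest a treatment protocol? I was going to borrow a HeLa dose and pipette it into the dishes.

The most useful change is to rinse away the lipofection mixture before the inhibitor goes in. Transfection reagents can make YM201636 precipitate, so adding it directly could make your melanosomes look insensitive. Neither one aspiration nor a 36-hour wait can be relied on to prevent that.

Warm at least 8 mL of complete medium for each dish. Remove the old medium, add roughly 2 mL without drug, rock, and draw it off. Do this a minimum of three times, never letting the monolayer dry, and treat controls the same way. Then add inhibitor made up in clean medium and begin timing.

Establish dose and duration in these rinsed B16 cells. A pilot spanning 100 nM to 4 µM, imaged at 45 minutes and four hours, is a reasonable start.

The evidence for precipitation is an informal observation, so check your own cultures. Search for crystals after dosing and before imaging, using transfected vehicle cells for reference. Since partial doses still cause vacuoles, compare their extent in mock-transfected and untransfected cells. If crystals appear or the mock cells lag, increase the rinsing first.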